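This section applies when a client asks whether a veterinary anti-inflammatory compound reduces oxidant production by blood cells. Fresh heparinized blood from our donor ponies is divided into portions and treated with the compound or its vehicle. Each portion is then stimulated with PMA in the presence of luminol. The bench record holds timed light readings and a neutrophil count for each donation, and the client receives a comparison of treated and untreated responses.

1. Reserve the luminometer for a minimum of 90 minutes. Equine whole blood peaks around 50–60 minutes into this assay. A 30-minute programme designed for mammals that peak at 10–15 can make a compound that only delays the burst appear to shrink it.
2. Begin within half an hour of venepuncture, because stored cells change. Add 10 µl of blood and 10 µl of 10⁻⁵ M PMA to 90 µl of 10⁻⁴ M luminol, for about 0.9 µM PMA. Include tubes with buffer instead of PMA to show background.
3. Hold tubes at 37.5 °C away from light, and measure every five minutes, since temperature affects the rate.
4. Verify on a few donors that both treated and vehicle curves pass their maximum, continuing longer if necessary. The expected timing has little evidence behind it and may not hold for isolated neutrophils, other stimulants or altered conditions.
5. Correct for cell number by dividing by neutrophil count. Compare complete curves in a mixed model with donor intercepts and autoregressive errors within tubes, because repeated readings are related.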